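Anything tested only against its absence collects credit for simply being there. That links two things I've been reading. A compound slightly raises a protein's melting temperature, but only when one domain is present, suggesting a specific site. Yet detergent can do likewise, probably by clinging to exposed oily surfaces.

Similarly, a second antibiotic gene cluster raises a bacterium's yield, suggesting that copy number matters. Yet one copy moved to the same insertion site can match it, possibly because genes are better expressed there.

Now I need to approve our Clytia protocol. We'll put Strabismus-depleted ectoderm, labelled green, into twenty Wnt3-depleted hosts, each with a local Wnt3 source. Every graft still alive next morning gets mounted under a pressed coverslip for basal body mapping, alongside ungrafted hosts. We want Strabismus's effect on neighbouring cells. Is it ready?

Here too, inserting something is confounded with what it carries, and I have no equivalent of the detergent or the relocated copy. An incompletely integrated graft can create an aboral pole by itself, probably through strain or altered adhesion, and I'd blame Strabismus for distant cells turning.

I'll add grafts without Strabismus knockdown. Since a few could miss an intermittent fault, I'll also leave every embryo uncompressed and score actin in three dimensions before polarity, separating protrusions, rosettes and borders of elongated cells. Flush knockdown patches should reverse aboral neighbours and leave oral and lateral ones alone. I'll log distances from Wnt3 and treat negatives near the source as uninformative.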